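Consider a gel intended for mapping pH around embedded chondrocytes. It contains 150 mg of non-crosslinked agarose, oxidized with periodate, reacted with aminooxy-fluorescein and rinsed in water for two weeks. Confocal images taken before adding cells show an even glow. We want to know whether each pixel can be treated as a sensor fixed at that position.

First dissolve the agarose completely in 20 mL DMSO, precipitate it with acetone and soak the filtered solid overnight in 200 mL acetone. Then rinse, dry and recast it. The reason follows from what a pixel measures.

Its intensity is Ipre = B + M, the sum of bound and mobile dye signals. Periodate activates only chain ends, so B is small. Water removes M slowly, so the two can remain comparable after two weeks, however clean the rinses look. Dissolving the network probably releases M, and precipitation recovers B.

To measure what remains, bleach a 10 µm spot so that a fraction k of its fluorescence survives, giving I₀ = k(B + M). Diffusion replaces only mobile dye, so the intensity approaches I∞ = kB + M. Therefore:

(I∞ − I₀)/(Ipre − I₀) = (1 − k)M/[(1 − k)(B + M)] = M/(B + M).

The recovery plateau is thus the mobile fraction. Single spots give rough estimates, so follow several for 500 seconds and one for 1–2 hours, with water-washed gel as a positive control. Treat the sensor as fixed only if recovery is undetectable, and otherwise purify again.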